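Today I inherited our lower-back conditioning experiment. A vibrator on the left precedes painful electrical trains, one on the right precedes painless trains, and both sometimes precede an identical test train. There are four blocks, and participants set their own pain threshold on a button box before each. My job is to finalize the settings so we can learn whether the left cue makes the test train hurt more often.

The usual choice would be to reuse the threshold train, but what people give themselves can hurt considerably more when the computer imposes it. Even with a below-threshold target and two fewer pulses, I should be prepared for roughly three quarters of tests to hurt.

I'll have them set five pulses to −5 or lower on our −50 to +50 scale, where zero is threshold, alongside a neutral vibration. At that current, painless trials get one pulse, painful trials seven and tests at most three.

My priority is piloting the real, unpredictable sequence. I want about half the tests rated above zero, averaged across cues. If I overshoot, I'll try two pulses or −10. Both are unproven, so I'll pilot again and check that seven pulses still hurt.

Four calibrations will just repeat the bias four times. I'll record current, ratings and proportion painful per block, and suspect overcorrection if current and ratings rise together. Conditioning will be each person's left-minus-right difference, since exceeding 50% could reflect my settings alone.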